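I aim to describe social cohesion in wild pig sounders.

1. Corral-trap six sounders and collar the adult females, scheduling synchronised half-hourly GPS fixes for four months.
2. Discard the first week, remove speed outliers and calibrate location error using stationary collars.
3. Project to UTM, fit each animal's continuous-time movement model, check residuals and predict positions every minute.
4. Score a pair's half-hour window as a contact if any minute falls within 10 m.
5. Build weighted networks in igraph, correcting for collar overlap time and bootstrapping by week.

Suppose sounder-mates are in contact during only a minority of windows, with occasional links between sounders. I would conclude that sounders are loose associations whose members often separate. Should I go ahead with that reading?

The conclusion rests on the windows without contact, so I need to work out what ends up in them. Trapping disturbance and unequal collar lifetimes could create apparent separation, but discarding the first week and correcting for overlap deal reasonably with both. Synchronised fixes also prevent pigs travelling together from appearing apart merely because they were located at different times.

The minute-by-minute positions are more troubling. Can they lose a contact that the collars actually recorded? A model that allows for location error need not pass through the fixes, and each sow is smoothed separately, with nothing holding her beside her companions. Because 10 m is similar to ordinary GPS error, small shifts matter. Two sows recorded 7 m apart could each be moved 3 m outward and end up 13 m apart. Allowing any minute to count sounds generous, but successive predictions are strongly correlated, so that gap can persist throughout the window.

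Constant companions have many contacts to lose this way, whereas pigs from different sounders have few and may gain some where their paths cross. Cohesive sounders could therefore produce your result, and neither good residuals nor bootstrapping would reveal it.

I would not adopt the reading yet. First compare each within-sounder pair's half-hourly contact rate with its rate in the raw synchronised fixes at the same 10 m threshold, inspecting predicted separations wherever the fixes show contact. Where smoothing erases contacts, report the raw rates alongside, and call sounders loose only if the raw positions also show members frequently well apart.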